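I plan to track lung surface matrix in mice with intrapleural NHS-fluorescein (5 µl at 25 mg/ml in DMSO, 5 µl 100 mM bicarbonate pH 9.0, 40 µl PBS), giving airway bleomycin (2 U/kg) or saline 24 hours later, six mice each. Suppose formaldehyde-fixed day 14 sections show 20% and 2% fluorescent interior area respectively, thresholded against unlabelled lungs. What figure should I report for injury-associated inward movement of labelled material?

Your readout counts any green pixel above threshold, so consider what would appear if injury moved nothing inward. Free dye or labelled soluble protein could leak from the surface anyway. However, the NHS ester reacts or hydrolyses within hours, well before bleomycin is given, and unbound fluorescein largely clears or washes out. Both groups are labelled identically, so leakage unrelated to injury is already included in the saline value of 2%. It cannot explain 20%.

Injured lung also has more autofluorescence from macrophages and matrix, especially after formaldehyde fixation. To explain the whole difference, this would have to lift nearly a fifth of the interior above threshold. You are applying 125 µg of a bright, covalently binding dye, so labelled matrix should be distinguishable, although a threshold set barely above healthy tissue could count some scar. Make sure your unlabelled reference includes day 14 bleomycin lungs, which show directly what injury looks like without dye.

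Finally, fibrosis replaces airspace with tissue, which raises the positive fraction of a field even without transport. A rough doubling of tissue density would turn 2% into about 4%, far short of the tenfold rise. Using tissue area as the denominator, with the same pleural margin excluded in both groups, largely removes this effect.

Report an injury-associated increase of 18 percentage points in fluorescent interior area, 20% versus 2% at day 14, and state how the threshold was set. This supports inward movement of surface-labelled material. It measures the area that material occupies, so it should not be described as 18% of the surface matrix having moved.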